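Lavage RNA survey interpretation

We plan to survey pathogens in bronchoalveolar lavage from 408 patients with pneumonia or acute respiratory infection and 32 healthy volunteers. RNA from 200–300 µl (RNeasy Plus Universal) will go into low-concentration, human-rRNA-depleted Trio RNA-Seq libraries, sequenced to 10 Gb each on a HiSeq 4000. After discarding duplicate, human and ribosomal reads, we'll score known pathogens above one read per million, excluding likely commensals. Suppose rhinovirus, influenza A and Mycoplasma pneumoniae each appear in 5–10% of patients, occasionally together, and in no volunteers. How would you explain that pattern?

Let's ask what contamination would look like. Lavage yields little RNA, so reagent background can be prominent, but it mostly comes from environmental organisms. Here we have three human respiratory pathogens, each in a different subset of patients. Shared contamination should reach volunteers too, and tend to bring the same organisms together. We would need several separate sources affecting roughly 20–40 patients each, which is much less plausible than infection.

Could strong positives leak into neighbours? Index hopping occurs on the HiSeq 4000, and one read per million is permissive. We should therefore check weak calls, especially co-detections, against strongly positive lane-mates and confirm doubtful ones by PCR on the original material. That could trim the percentages, but leakage needs real positives as its source.

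We also have only 32 volunteers. At 5% carriage, we would see no positives about a fifth of the time, so we cannot claim that healthy people never carry these organisms.

Our best explanation is real respiratory infection in subsets of patients, with occasional coinfection or lingering shedding from an earlier infection. The organisms and frequencies fit this population well. They probably contribute to illness, although detection alone does not establish the cause in each patient, particularly for rhinovirus.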